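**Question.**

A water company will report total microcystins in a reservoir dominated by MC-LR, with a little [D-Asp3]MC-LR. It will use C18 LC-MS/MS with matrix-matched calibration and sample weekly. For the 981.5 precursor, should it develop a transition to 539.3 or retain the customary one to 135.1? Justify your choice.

**Model answer.** Matrix effects are already addressed by the calibration. The remaining issue is that a signal common to several compounds adds them together, exaggerating whichever one gives the peak its name.

Isomers lacking an Adda backbone methyl can accompany MC-LR, coelute with [D-Asp3]MC-LR and yield 135.1. They may well be present here, and a result for that individual variant would need 539.3, qualified by 375.2.

However, the error matters only if the extra compounds fall outside the quantity requested. These isomers are microcystins, so they belong in the total, and dividing a small peak among them would not change the answer. The company should retain the stronger 135.1 transition, enter that peak as summed demethylated isomers, and add it to the other microcystins.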